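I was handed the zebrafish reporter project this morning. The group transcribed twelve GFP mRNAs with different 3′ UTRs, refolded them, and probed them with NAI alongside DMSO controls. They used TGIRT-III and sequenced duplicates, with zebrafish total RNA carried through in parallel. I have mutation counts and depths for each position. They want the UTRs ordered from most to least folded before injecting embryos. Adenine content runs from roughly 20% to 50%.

My first thought is to sort by mean reactivity, but that spread in composition worries me. NAI read by TGIRT-III can give its weakest signal at adenine, the very base I'd expect to be bright in other SHAPE protocols. I could end up sorting by adenine content and calling it folding. The evidence behind this is thin and gives me no correction factor to borrow, so I need my own estimate.

I'll require 1,000 reads or more per position in both NAI and DMSO, then compute the NAI rate minus the DMSO rate. While everything is still unnormalized, I'll plot cumulative distributions of both rates, split by base and sample. For each duplicate, I want the mean A increase divided by the mean increase over C, G and U. I have no expectation about the order of those three.

A reproducibly low ratio could still reflect real pairing, which makes the total RNA my most useful sample. I'll map its ribosomal reads onto the known structure and compare the four bases at exposed, unpaired sites. If A trails where it has no partner, I should suspect the measurement. I still won't know whether the chemistry or the enzyme is responsible.

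What I do next depends on whether A carries any information. If its signal separates paired from unpaired sites, I can try normalizing base by base. If it doesn't, I'll mark adenines as missing in the folding constraints, since boosting them would only boost noise. Neither fix is proven, so I'll retain one only if the ribosomal prediction gets closer to the reference.

For the ranking itself, I'll compare 50-nucleotide windows across the UTRs. That steadies noisy positions but leaves the composition problem intact, so I'll rerun it using only C, G and U. Any UTR that looks folded only when its adenines count gets flagged as unsupported before anyone injects it.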